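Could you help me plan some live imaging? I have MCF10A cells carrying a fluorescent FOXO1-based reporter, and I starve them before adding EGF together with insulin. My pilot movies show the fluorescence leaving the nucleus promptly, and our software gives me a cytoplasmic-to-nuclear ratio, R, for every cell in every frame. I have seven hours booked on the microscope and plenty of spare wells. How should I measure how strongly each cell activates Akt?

Most people would reach for the height of the first peak, since Akt switches on within minutes. In your system, though, the reporter only becomes specific for Akt after about an hour. Other kinases probably contribute before then, although their identities are unconfirmed. The stimulus itself causes this extra export, so subtracting a baseline will not fix it. Build your experiment around a later measurement.

1. Set up four conditions: no stimulus, vehicle plus stimulus, MK2206 plus stimulus, and ipatasertib plus stimulus. Give the inhibitors beforehand, each titrated to its lowest fully effective dose.

2. Record 30–60 minutes of baseline, add the growth factors, and continue for six hours. You should see R rise temporarily in the inhibitor wells and then sink, while it stays up with vehicle. Do not raise the drug doses just because of that bump.

3. Let those wells set your start time. For each drug, calculate f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t), where ΔR is the population median change from baseline. This is the share of the response that survives inhibition. Begin where it stays near zero for both drugs. Ninety minutes usually leaves some margin, but your construct may behave differently.

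4. Cut off dividing cells' traces about 75 minutes before the sharp fall in R at mitosis, because shape changes distort the ratio.

5. Score every cell over the same interval, such as 90–360 minutes, by taking its median R and subtracting its baseline median.

6. Verify that inhibited cells score around or below unstimulated ones. In a spare stimulated well, add inhibitor during the plateau and check that R falls.

7. Look for traces piling up at a maximum. Strong stimulation can mask differences for four to eight hours, so you may need less growth factor or a longer booking.

If you also care about the first hour, collect parallel lysates and blot for phosphorylated Akt or PRAS40.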